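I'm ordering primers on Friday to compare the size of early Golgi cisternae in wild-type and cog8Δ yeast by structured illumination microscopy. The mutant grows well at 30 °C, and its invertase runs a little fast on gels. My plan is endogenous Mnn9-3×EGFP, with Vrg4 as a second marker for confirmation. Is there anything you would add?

I would replace both markers. Fast-running invertase suggests underglycosylation, and Cog8 helps recycle Golgi residents. Mnn9 may therefore be depleted from cisternae, making them look smaller or absent with any tag. Tagging may also weaken mannosylation beyond what the mutant tolerates, despite its good growth. Vrg4 supplies the same pathway, so agreement would prove little.

1. Look for a Golgi protein outside mannosylation that has already been tagged in cog8Δ. Failing that, try Yol107w-3×EGFP. It is tolerated in ecm9Δ, where Anp1 and Mnn9 resist tagging and are depleted, but that single precedent may not transfer.
2. Transform both strains together, including a SEC7 tagging control. Switch candidates if yours alone fails only in the mutant, and distrust rare survivors.
3. Confirm overlap with Anp1 in wild type.
4. Compare the marker with late-Golgi Sec7 in both strains. Measure total and punctate fluorescence before sizing anything, because the replacement could also depend on Cog8.
5. Restore COG8 and check that any size difference reverses.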